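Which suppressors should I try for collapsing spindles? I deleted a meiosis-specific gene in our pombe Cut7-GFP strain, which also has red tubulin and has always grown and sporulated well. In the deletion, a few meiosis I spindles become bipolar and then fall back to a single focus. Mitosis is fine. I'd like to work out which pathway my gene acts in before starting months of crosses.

First find out whether the collapse belongs to your gene. Cut7-GFP alone can collapse roughly a tenth of meiosis I spindles. Expect tagged motors to act like weak mutants there, however healthy growth, mitosis and spores look.

Film deletion and parent, each with and without the tag, through spindle breakdown. Cover meiosis I and mitosis on both rich and mating media, scoring collapse and monopolar spindles by phase. Collect several dozen zygotes each, since zero in n only excludes rates above about 3/n. Pursue suppressors if the deletion increases collapse with untagged Cut7.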